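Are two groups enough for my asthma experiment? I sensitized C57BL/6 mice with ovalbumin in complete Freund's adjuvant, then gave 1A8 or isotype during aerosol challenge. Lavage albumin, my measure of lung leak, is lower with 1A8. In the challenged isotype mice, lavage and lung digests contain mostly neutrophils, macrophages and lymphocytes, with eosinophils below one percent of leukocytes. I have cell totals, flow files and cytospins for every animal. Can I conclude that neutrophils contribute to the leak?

The standard approach is to verify that neutrophils were depleted and assign the effect to them, and its weakness is that 1A8 can remove eosinophils too. That matters in eosinophil-rich, type 2 inflammation, such as often follows alum sensitization, where many eosinophils may express Ly6G. If they fall in such a model, you need an eosinophil-directed comparison, such as anti-CCR3, before naming the responsible cell.

Your challenged controls have hardly any eosinophils in either the airways or the tissue. Those are the right animals to judge by, because they show the inflammation as it develops without 1A8. There is no substantial eosinophil population for the antibody to remove, so the standard approach suits your experiment.

Here is how to finish it.

1. Identify neutrophils independently of Ly6G staining. The injected antibody occupies the epitope and can make surviving cells seem absent. Nuclear shape on your cytospins avoids that problem.

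2. Multiply the neutrophil fraction by the total cell count for each mouse. Percentages alone are misleading when a major population has been removed.

3. Work out percent depletion as 100 × (1 − mean count with 1A8 / mean count with isotype), and check that it was substantial when you sampled albumin.

4. Compare albumin between groups, treating each mouse as one observation, and give the difference with its confidence interval.

5. Include the full differential counts in your report so that readers can see what kind of inflammation you studied.

Provided the depletion and the albumin difference are convincing, you can say that neutrophils contribute to lung leak in this model. Your two groups are enough for that conclusion.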